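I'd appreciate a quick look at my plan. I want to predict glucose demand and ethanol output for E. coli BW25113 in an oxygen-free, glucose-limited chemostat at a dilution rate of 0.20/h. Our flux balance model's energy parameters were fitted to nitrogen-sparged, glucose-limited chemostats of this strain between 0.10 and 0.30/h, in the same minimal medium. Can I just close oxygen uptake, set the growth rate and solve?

Yes. ATP maintenance needs replacing when an aerobic fit is carried into fermentation, because it totals about 70 mmol/gDW/h in fast aerobic growth but a nearly constant 20 anaerobically. Your parameters already come from anaerobic cultures with the same strain, medium and limitation, and they span your target rate. Keep them, close oxygen uptake, fix growth at 0.20/h, minimize glucose uptake and read off ethanol secretion. Maintenance estimates vary among labs, so compare the prediction with an effluent sample once the reactor reaches steady state.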